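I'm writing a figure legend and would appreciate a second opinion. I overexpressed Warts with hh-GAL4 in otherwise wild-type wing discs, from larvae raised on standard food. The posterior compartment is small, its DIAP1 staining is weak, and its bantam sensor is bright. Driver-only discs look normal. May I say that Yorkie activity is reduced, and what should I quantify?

Yes, that reading is sound. These two markers become ambiguous when TOR is hyperactivated, because both can then drop while Yorkie keeps working. You overexpressed Warts, the Hippo pathway kinase that directly inhibits Yorkie, so they remain useful readouts.

Measure each signal in matched posterior and anterior pouch regions, using identical imaging settings. Calculate one ratio per disc and compare with your driver-only controls. Then write that lower DIAP1 and lower bantam activity indicate reduced Yorkie activity, reminding readers that the sensor brightens as bantam activity falls.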